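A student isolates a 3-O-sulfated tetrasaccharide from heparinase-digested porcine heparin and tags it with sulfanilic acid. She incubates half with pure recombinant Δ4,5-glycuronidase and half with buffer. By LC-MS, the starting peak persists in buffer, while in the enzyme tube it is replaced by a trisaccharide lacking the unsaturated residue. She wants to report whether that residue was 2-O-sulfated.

**1. When does this assay mislead?**

It misleads when a surviving 3-O-sulfated tetrasaccharide is called 2-O-sulfated, because many survive despite a free 2-OH. Survivors need testing with Δ4,5 2-O-sulfatase, plus an ultraviolet comparison of untagged material.

**2. Does that concern apply to her compound?**

No, it does not. Her compound was converted to the expected trisaccharide, so there is no resistance to explain.

**3. What should she report?**

She should report a free terminal 2-OH, as usual. A sulfate there would have prevented the cleavage she observed.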